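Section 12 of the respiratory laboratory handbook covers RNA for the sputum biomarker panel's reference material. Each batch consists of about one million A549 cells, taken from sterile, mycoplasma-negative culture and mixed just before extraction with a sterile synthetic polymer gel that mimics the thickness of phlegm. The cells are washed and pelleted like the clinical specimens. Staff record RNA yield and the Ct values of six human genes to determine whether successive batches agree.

Patient sputum needs 5 minutes of vortexing with 0.5 and 1.0 mm ceramic beads before DNA removal. Its bacteria probably resist lysis buffer, leaving their DNA unavailable to the removal column. This reference material contains only cultured human cells and sterile synthetic gel, so the standard extraction applies.

1. Add 350 µL of Buffer RLT Plus with beta-mercaptoethanol. This opens the human cells and inactivates RNases.
2. Spin through a shredder for 2 minutes. Lowering the viscosity prevents later columns from clogging.
3. Pass the lysate through the gDNA eliminator and keep the flow-through. The DNA is already free in solution, so the column can capture it.
4. Add one volume of 70% ethanol so that RNA binds to the RNeasy column, then wash and elute according to the kit.
5. Record absorbance and integrity. No bacterial nucleic acid is present to distort either measurement.
6. Run the panel on equal RNA inputs and compare Ct values with earlier batches. Include a control without reverse transcriptase to detect residual human DNA.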